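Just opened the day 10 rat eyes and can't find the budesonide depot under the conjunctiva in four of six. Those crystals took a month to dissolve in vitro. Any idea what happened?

My best bet is that they dissolved. Budesonide is soluble to roughly 20 µg/mL, and perfused tissue continually removes it, so a month in vitro can badly overestimate depot life, especially if your medium approached saturation or you used a dialysis bag.

There are two other good candidates, given that two eyes kept theirs:

- Those four may have received less, through settling in the syringe or reflux. Check dosing order and bleb notes. Next time, resuspend before each fill, tunnel the needle 2 to 3 mm and wait 30 seconds before withdrawing.
- The crystals may have spread backward or stayed in the orbit at enucleation. Search the fornix and socket under a dissecting microscope, and in future inspect the site before removing the eye. If your blebs were large, try the same dose in 5 to 10 µL, since a compact depot is easier to find and may clear more slowly.

Freeze whatever you still have, including orbital tissue, and assay the injection sites against the two visible depots. Substantial drug means the depot was simply hard to see. A quick smear under crossed polarizers may also reveal crystals, but avoid paraffin processing, which dissolves them.

Little drug could mean either dissolution or underdosing, so assay syringe output and recover three sites each at time zero and days 3, 7 and 10. Low initial recovery points to delivery. Full recovery followed by rapid loss calls for larger crystals or more mass, with PLGA microspheres as the fallback.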